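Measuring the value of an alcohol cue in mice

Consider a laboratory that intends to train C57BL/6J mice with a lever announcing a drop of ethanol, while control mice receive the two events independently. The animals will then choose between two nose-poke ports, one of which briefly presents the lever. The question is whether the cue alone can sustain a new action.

A first test, although least affected by extinction, can overlook an ethanol cue's reinforcing effect. In non-deprived male Long-Evans rats, port preference appears only in certain later sessions and only in animals that engaged the lever during training. Brief port habituation is no guarantee against this.

Results vary among laboratories, and mice may differ, so begin with four daily tests and verify the timing. Plot active minus inactive pokes by day and group, showing lever-engaging mice separately. Use preplanned, corrected comparisons, and decide once the series is complete.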